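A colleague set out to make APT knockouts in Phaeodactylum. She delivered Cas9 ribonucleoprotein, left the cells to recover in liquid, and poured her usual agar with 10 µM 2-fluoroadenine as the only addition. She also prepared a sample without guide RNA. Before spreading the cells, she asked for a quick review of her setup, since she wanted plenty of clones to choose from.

The number of knockouts recovered on 2-fluoroadenine depends on the agar as well as on the editing, and it is substantially higher when adenine is present. Her recovery period and control are sound, but she should pour new half-salinity L1 plates with 5 µg/ml adenine alongside the 10 µM drug.

Her recipe is understandable. The mutants lack the enzyme that salvages adenine, and this dose visibly harms the wild type. However, neither fact predicts how newly edited cells fare under selection. Her plates would probably cost her clones, and she might blame the guide. Unedited cells still fail to grow on the supplemented medium.

The reason for the benefit is unknown, and evidence on its size is thin, so her existing plates have a use. She can divide this transformation equally between the recipes, put her guide-free sample on both, and compare confirmed knockouts per cell plated after two weeks or more. The control plates should stay empty, and each clone she keeps needs both alleles genotyped.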